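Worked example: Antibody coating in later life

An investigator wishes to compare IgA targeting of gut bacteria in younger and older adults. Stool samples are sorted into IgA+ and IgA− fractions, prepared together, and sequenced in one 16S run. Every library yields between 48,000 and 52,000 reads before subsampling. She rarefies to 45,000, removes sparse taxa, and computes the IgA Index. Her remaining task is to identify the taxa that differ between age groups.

The ordinary analysis is appropriate. Extra care is needed when one fraction of a sample was sequenced much more deeply than its partner, because the index can retain that influence after rarefaction. In such data, log2(IgA+ reads / IgA− reads), taken from the original totals, is tested and used as a covariate.

Here all libraries began near 50,000 reads, which confines that quantity to about ±0.12. Adjustment would matter little. The investigator should regress each taxon's index on age group and sex, control the false discovery rate, and confirm the findings with bootstrap intervals.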